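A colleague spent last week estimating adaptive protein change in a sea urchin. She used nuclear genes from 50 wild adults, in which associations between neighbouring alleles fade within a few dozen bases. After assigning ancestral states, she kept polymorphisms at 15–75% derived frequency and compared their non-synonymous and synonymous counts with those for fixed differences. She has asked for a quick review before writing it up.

Keep the 15–75% window and write up the analysis. The upper cutoff inflates estimates when sequences are tightly linked, because sweeps then fix mildly damaging mutations whose signal sits among the discarded high-frequency variants. In these urchins, associations vanish over a small fraction of a gene, showing that recombination readily uncouples neighbouring sites. That concern therefore does not apply. She should report the standard estimate, a = kA − kS × PA/(PS + 1), together with her fixed (k) and polymorphic (P) counts of non-synonymous (A) and synonymous (S) changes.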